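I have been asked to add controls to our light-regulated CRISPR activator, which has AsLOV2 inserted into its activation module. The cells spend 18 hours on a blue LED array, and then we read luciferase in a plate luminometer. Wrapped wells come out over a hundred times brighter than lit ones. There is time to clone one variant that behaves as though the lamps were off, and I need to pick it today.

I'll make Q513L (full-length phototropin numbering), which disrupts the relay from flavin to the Jα helix. The customary C450V blocks only adduct formation, and overnight it can still switch roughly twentyfold, as can the supposedly lit I532E/A536E. Evidence is limited and differs between labs, so I'll test Q513L, the parent and the insert-free activator, lit and wrapped, for the full 18 hours at our usual intensity. After subtracting plain-cell background, I'll accept the mutant only if dark/light is near one and its output resembles the parent's in darkness, since dead protein also ignores light.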